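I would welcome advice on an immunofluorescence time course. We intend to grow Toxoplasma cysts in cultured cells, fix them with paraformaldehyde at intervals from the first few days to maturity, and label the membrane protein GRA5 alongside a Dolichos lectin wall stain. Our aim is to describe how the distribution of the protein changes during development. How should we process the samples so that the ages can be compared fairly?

The usual choice is one detergent-containing buffer for every step and age, but identical handling damages old cysts more. Even 0.01% saponin increasingly abolishes peripheral GRA5 staining with maturity, which looks like protein movement, and Triton abolishes it at days 7 to 10. Instead, permeabilize for just 10 minutes in 0.01% saponin and keep all subsequent solutions detergent-free. Because walls aged 1 to 3 days then stay lectin-negative, and interior protein could go undetected, add more strongly permeabilized duplicates. Use those for wall and matrix, and compare the periphery across ages after the short treatment.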